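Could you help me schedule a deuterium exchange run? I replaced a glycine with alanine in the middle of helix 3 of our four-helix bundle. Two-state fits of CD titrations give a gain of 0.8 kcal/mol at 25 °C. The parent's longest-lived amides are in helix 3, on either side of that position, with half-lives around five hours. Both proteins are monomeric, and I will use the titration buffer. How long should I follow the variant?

Use the ordinary prediction. CD can exaggerate a global gain when the change secures an independently fraying helix, but your alanine sits among the slowest-exchanging amides, so it should affect core opening directly.

Assuming EX2 exchange, the slowing is exp(0.8/0.593), or about fourfold, giving half-lives near 20 hours. Collect variant spectra from about 5 to 60 hours, and parent spectra from 1 to 15 hours. Fit the decays, divide each intrinsic rate by the observed rate to obtain protection factors, and report RT ln(PF_variant/PF_parent) for the core.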